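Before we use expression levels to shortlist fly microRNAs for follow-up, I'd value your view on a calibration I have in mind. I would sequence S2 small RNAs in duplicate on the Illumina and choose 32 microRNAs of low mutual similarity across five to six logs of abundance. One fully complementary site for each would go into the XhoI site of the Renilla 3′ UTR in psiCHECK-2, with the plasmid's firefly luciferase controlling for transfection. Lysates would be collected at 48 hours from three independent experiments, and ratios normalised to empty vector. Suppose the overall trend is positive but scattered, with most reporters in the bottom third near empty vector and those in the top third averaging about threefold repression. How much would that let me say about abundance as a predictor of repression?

Your comparison depends on each reporter responding mainly to its intended microRNA, so I'd first consider whether inserts and junctions create accidental seed sites. Each adds roughly 30 new seven-nucleotide windows. With 16,384 possible sequences and a few dozen abundant seed families, I'd roughly expect a handful of your 32 constructs to carry a match. A lone seed site usually represses modestly, and these would have to cluster in your top third to manufacture a threefold effect. There is no reason they should, and your bottom third sitting near empty vector argues against much background repression from inserts.

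Argonaute sorting matters more for interpretation. Most fly microRNAs load into Ago1, whereas Ago2 is the more efficient slicer of fully complementary targets. Two equally abundant microRNAs can therefore repress your reporters differently, and their ranking may differ on natural, partially paired sites. Library ligation bias can also shift individual read counts severalfold or more. Both could readily reorder neighbours and probably explain some of your scatter, but neither is likely to create or erase a contrast between groups separated by several logs of abundance.

You could reasonably conclude that abundance is a useful but coarse predictor of repression in S2 cells. Scarce microRNAs mostly do little to this reporter, while abundant ones repress it about threefold on average, so very large expression differences translate into fairly small functional ones. That supports shortlisting from the top tier and deprioritising the bottom. It wouldn't let you predict an individual microRNA's repression, rank similarly expressed candidates or expect threefold effects on endogenous targets. I'd go ahead, report the rank correlation and the spread within each third, and test the finalists against natural UTRs.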